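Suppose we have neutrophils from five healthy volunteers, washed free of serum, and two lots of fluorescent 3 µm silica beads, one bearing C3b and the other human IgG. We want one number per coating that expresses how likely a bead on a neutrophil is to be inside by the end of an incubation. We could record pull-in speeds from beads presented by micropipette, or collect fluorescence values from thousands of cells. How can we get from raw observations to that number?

Begin with what happens to a bead. It binds, engulfment may or may not start, and if it starts, the cell draws the bead in. A pull-in speed exists only for beads that reach the last stage, so it contains no count of those left waiting. Similar mechanics can therefore coexist with unequal efficiency. Indeed, neutrophils without serum pull in pipette-delivered C3b and IgG beads much alike, but internalize a smaller share of bound C3b beads in suspension.

Now let the average cell have I beads inside and E outside. We want I/(I + E). If each bead contributes fluorescence f and the cell's background is B, the population mean is

U = B + f(I + E).

This cannot separate I from E. If we extinguish only the external beads, however, the mean becomes

Q = B + fI.

Subtracting background and dividing cancels the bead brightness:

(Q − B)/(U − B) = I/(I + E).

The percentage of positive cells has no such property. A cell with one bead inside and four outside loses four fifths of its bead signal on quenching, yet remains positive.

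To obtain U and Q, make the beads fluorescent with an Atto647-labeled oligonucleotide. Match the opsonin densities on the two lots, since nothing in the algebra cancels coating dose. Shake cells with ten beads each for 25 minutes at 37°C, chill on ice, and split the sample so that both halves share the same I and E. Give one half buffer, for U, and the other complementary quencher oligonucleotide at 1 µM final, for Q. After ten minutes on ice, fix and run both on a flow cytometer, with bead-free cells supplying B.

The equation for Q requires complete quenching, so verify that quenched free beads go dark. Confocal microscopy can confirm bead positions. Then compute (Q − B)/(U − B) for both coatings and compare them within each volunteer.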